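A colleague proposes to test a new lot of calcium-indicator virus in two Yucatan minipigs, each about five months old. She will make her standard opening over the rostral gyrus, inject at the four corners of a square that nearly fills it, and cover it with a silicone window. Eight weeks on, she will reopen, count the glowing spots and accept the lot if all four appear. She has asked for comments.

Her count will come from whatever cortex the skull leaves uncovered at eight weeks. In such animals, lateral sites end up beneath bone and medial sites stay visible, so the outer corners could condemn a good lot. Observations are few, and no safe margin is established.

She should shift the injections toward the midline, avoiding the sagittal sinus and surface vessels, and sketch each against the vessel pattern. On reopening, she should locate all four, extend the hole over any that are buried and resecure the window. I would approve the plan with those changes.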